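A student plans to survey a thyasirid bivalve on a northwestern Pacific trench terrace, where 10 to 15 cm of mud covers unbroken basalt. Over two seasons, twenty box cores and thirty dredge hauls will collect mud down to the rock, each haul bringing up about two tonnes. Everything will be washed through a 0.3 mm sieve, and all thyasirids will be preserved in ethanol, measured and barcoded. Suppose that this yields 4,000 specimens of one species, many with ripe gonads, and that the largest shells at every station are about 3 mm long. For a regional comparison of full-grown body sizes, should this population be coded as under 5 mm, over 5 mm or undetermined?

A small maximum size is only informative if larger animals could have been caught. Box cores and dredges can agree with each other and still share a blind spot, because some thyasirids burrow far below the reach of either. In deep sediment, a collection of tiny shells might represent only the young living near the surface. Here, however, the mud is 10 to 15 cm thick, both gears take it down to the rock, and unbroken basalt leaves no deeper refuge.

Large adults might instead be rare or patchy. Twenty cores alone could miss them, but thirty hauls add about sixty tonnes of mud, all of it sieved. Among 4,000 specimens, a size class making up even one in a thousand would probably appear, and the same ceiling at every station argues against a patchwork of nurseries and adult beds. Dredging can break thin shells, but it is implausible that it would erase every larger animal while sparing thousands of small ones, and the cores provide gentler sampling. The 0.3 mm sieve loses only the smallest juveniles, which cannot lower the maximum.

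The remaining possibility is a population that has not finished growing. Ripe gonads alone would not settle this, since bivalves commonly grow after first reproduction. Yet a young cohort would have to occupy every station over two seasons, breeding widely, without any older survivors or any individuals approaching 5 mm. That is a strained explanation compared with small adult size. Barcoding all thyasirids also guards against larger adults being assigned to another species, and ethanol does not shrink shells enough to matter across a 2 mm margin.

Code the population as under 5 mm. With the whole sediment column sampled, abundant reproductive adults and a consistent maximum near 3 mm, I would accept that classification with high confidence.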